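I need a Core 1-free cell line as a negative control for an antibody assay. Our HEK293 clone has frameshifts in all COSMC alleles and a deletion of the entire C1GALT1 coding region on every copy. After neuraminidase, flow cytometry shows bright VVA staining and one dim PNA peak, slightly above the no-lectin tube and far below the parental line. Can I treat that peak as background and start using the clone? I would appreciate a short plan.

A hasty reading would count the dim peak as leftover Core 1 and reject a suitable control. That concern is justified when COSMC alone is knocked out in human cells. Limited lectin evidence suggests that its homolog COSMC2 can weakly chaperone the Core 1 synthase, allowing some synthesis despite confirmed frameshifts. Your clone, however, also lacks C1GALT1, which encodes the synthase itself. A backup chaperone has no enzyme to assist, so you can treat the peak as background and proceed normally.

1. Bank the genotyped clone at an early passage, and grow working cultures separately from the parental line to avoid mixing them.
2. Harvest both lines in the same way and give them the same neuraminidase treatment. Bright PNA staining of the parent confirms that the lectin works.
3. Stain separate aliquots with PNA and VVA, including the usual no-lectin and sugar-competition tubes. If galactose lowers the dim PNA peak, your conclusion stands, since PNA can bind weakly to other glycans ending in galactose.
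4. Acquire live single cells at fixed settings. Check that the clone remains one dim population, because a few cells at parental brightness would suggest contamination or carryover.
5. Use the clone's PNA intensity as background. For any other sample in this line, relative binding is (sample − clone) / (parent − clone). This describes staining and should not be read as a proportion of glycans.
6. Run the antibody on the clone and the parent under identical conditions, with your normal isotype or secondary-only control.

You can describe the cells as lacking Core 1, citing the C1GALT1 deletion and the staining pattern. There is no reason to measure or knock out COSMC2 before you begin.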